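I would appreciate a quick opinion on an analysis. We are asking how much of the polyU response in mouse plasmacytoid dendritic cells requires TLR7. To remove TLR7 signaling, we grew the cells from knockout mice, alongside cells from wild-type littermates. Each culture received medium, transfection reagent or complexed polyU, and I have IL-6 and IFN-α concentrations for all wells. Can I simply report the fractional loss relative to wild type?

Yes, you can. The reference becomes suspect when TLR7 is blocked with IRS661 and compared with its conventional 15-mer control. That oligo can itself induce both cytokines and amplify polyU-driven IL-6 while appearing neutral on agonist-driven IFN-α. Such experiments need an equimolar scramble, checked on every readout with and without agonist.

You removed TLR7 genetically, so your reference cells never met a control oligo. Subtract each culture's reagent-only baseline, calculate 1 − (knockout response / wild-type response) for each cytokine, and report the uncertainty across mice.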